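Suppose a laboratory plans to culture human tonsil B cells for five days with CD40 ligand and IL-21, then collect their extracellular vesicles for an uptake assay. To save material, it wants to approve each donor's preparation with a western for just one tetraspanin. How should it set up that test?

**Can it pick any tetraspanin?**

That is risky. In seven-day Cγ1-Cre CD63-emGFP mouse splenic B-cell cultures, IL-4 alone reliably gives CD9 but not CD81 or CD63, while adding LPS makes all three strong.

**Should it therefore choose CD9?**

Not automatically, because human cells under other stimuli may behave differently.

**What should it do first?**

It should blot a pilot preparation for all three under non-reducing conditions, beside an equal volume of cell-free medium incubated and processed identically. It should then adopt a marker that clearly exceeds this blank.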